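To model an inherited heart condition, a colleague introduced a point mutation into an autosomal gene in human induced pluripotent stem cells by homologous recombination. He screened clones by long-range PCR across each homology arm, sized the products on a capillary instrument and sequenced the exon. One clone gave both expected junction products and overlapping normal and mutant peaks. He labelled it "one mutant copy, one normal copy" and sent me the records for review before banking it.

The label goes beyond his evidence. Junction PCR, like a Southern fragment, describes only the DNA between its endpoints. If targeting created a tandem duplication extending beyond his primers, the engineered copy could have two perfect junctions and still sit beside a normal copy. The mixed trace would look unremarkable because the other chromosome already provides the normal base. The frequency of such events is uncertain, so I asked him to test this clone as follows.

First, and most importantly, he should count copies by digital PCR, using the parental cells as the two-copy control. The target should lie near the mutation and amplify both versions equally, with a stable reference locus elsewhere.

Copy number = 2 × (target/reference in clone) ÷ (target/reference in parent).

Clean replacement predicts two copies, with allele-specific probes giving a normal-to-mutant ratio of 1:1. One retained normal copy predicts three and a ratio of 2:1. Sanger peak heights cannot reliably separate these. If he finds two copies at 1:1, he can bank the clone under its present label.

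Otherwise, he should choose another clone or characterise this one, starting with genome sequencing. Changes in depth and junction reads would establish the duplication's extent and orientation. In these heterozygous cells, depth should rise by about half across it.

Next, he would locate the mutation within the repeat by choosing a rare restriction site unique to the engineered copy, predicting fragments for each arrangement and running a pulsed-field Southern blot.

Finally, he would disable the untargeted allele by deleting it, then sequence cDNA and measure both proteins by targeted mass spectrometry with labelled peptides. He should also check for other duplicated genes, including intronic ones, that might affect heart cells.

Pending the count, the label should read "mutation present, junctions consistent with correct targeting."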